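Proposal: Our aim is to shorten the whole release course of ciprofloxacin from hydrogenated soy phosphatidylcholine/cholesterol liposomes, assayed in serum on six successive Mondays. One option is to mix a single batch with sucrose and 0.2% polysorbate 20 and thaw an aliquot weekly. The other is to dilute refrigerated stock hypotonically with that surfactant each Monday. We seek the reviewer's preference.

Review: These look like two schedules for one formulation, but only one involves solidifying it. Preservation can be a treatment in its own right, changing a material even when it looks intact afterwards. Here freezing crystallizes the entrapped drug, leaving less in solution to drive release. A high early reading would suggest success while the tail actually lengthened.

You have picked a surfactant that withstands freezing, as does Brij 30. Polysorbate 80, for no known reason, agglomerates the lipid even with sucrose. But compatibility does not preserve the kinetics. Your thawed aliquots would have about a third of their drug already free, and you should expect the rest to release at something like half the unfrozen rate.

Choose weekly preparation. Use 0.2–0.4% polysorbate 20 under hypotonic conditions, never freeze the stock, and take a time-zero reading so that you can distinguish acceleration from a burst.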